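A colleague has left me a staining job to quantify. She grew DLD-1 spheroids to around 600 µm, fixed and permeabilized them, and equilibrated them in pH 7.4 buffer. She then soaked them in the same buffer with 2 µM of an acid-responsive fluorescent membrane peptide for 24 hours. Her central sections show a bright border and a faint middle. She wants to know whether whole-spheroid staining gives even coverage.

Should that faint middle surprise me? In large, living spheroids with little necrosis, a day with pH-low insertion peptide variant 3 can make the core much brighter than the border, apparently because acid-driven insertion keeps the peptide there. That requires cells whose metabolism maintains an acidic interior. Hers were fixed, permeabilized, and equilibrated before they met the peptide, so no pH gradient remained. I can treat this as a routine question of stain access and binding.

I will subtract the background measured in unstained sections, check that the border is not saturated, and plot mean intensity against distance from the edge. For each spheroid, I will report the center-to-border ratio and the depth where intensity reaches half its border value.

The inward fade means coverage is uneven, with limited penetration the natural explanation. If she needs equal access at all depths, she can stain after sectioning. I will also tell her that these images carry no information about how acidic the spheroids were in life.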